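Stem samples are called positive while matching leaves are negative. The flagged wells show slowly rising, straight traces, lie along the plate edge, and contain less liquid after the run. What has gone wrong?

Those wells have almost certainly evaporated through a poor seal. As the reaction concentrates, fluorescence drifts upward and crosses the threshold, which the software calls positive. True amplification has an exponential rise, so treat these wells as invalid.

You can check in the raw multicomponent view. If your mix contains ROX, drift in both ROX and the reporter supports evaporation. Adjusting the baseline may remove the calls, but it won't make those wells reliable.

Rerun the same stem extracts in interior wells beside their matching leaves, with a positive control and no-template controls both inside and along the edge. Use fresh optical film on a dry plate, press it firmly with an applicator around the whole perimeter, and spin briefly. There is no need to extract again.

If the edges still lose volume, check that the film and plate suit the instrument, that the plate isn't warped, and that any required compression pad is fitted. Next, check lid pressure and temperature, usually about 105 °C. Persistent loss on one side suggests the lid needs servicing. Meanwhile, use interior wells or optical caps with 20 µL reactions.

A stem that gives a proper sigmoid curve on the repeat, with clean blanks, may really be infected despite negative leaves.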